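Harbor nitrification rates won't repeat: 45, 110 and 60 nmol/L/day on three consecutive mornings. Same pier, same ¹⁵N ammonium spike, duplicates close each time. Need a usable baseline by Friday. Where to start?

My best bet is that the variation is real, since duplicates agree and harbor rates can easily double with tide or resuspension. I'll first compare the three mornings against tide, rainfall, salinity and turbidity.

Next comes the calculation. The same spike gives different labeling when ambient ammonium changes, so each day needs its own ¹⁵N fraction. If recalculating closes the gap, that was the problem. Otherwise, I'll check for differences in incubation temperature, duration and holding time. If the spread is still unexplained, I'll measure ammonium's final ¹⁵N fraction, since regenerated ammonium dilutes the label and lowers both duplicates alike.

Before Friday, if isotope turnaround allows, I'll sample high and low tide at one depth, incubating dark triplicates at harbor temperature for 0, 3 and 6 hours and measuring ammonium. Failing that, 72 ± 34 nmol/L/day (mean and SD, three days) is a usable provisional baseline, with same-day controls for any experiments.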